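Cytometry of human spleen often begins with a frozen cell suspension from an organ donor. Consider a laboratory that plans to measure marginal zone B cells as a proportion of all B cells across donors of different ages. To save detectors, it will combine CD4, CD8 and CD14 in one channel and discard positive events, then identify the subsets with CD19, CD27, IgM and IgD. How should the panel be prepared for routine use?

An exclusion marker must be absent from the cells being counted. Marginal zone B cells can carry surface CD4: most do in LEW rats, whereas those of C57BL/6 mice do not. Whether human cells do is not established, so test the marker first. If it were present, the exclusion would lower the subset's apparent frequency while leaving a clean-looking B-cell gate.

Stain an unseparated aliquot with CD4 in its own channel, using the intended clone, together with CD3 and the B-cell markers. Exclude dead cells and doublets. Gate marginal zone B cells without reference to CD4, and compare their signal with an isotype control and with the CD4 T cells in the same tube.

If T cells stain and the B cells do not, try a second anti-human CD4 clone. If they remain negative, CD4 exclusion is probably safe for that material. If they stain, or no cells can be spared for testing, omit CD4 from the exclusion channel. Try CD3 in its place, and confirm that the revised gate retains marginal zone and follicular cells in similar proportions.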